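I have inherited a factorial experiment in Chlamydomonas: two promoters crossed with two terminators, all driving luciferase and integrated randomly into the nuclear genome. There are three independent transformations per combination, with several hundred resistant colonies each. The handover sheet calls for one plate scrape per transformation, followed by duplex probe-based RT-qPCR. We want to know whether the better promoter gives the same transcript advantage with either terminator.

Before fitting an interaction, I need to know how many colonies express. That can be under 5% or about 80%, silent colonies often predominate, and terminators can shift the proportion. If a scrape reads as fraction expressing × their mean level + background, a terminator with few expressers could flatten the promoter ratio and fake an interaction. Probes won't undo that dilution, although luciferase may still resolve the difference.

So I'll assay about 160 random colonies per transformation, subtract parental luminescence, and normalize to chlorophyll. If positives are scarce, I'll expand and retest each transformation's brightest five, then combine equal cell numbers for DNase-treated RNA. Within each terminator, I'll compare promoters by 2^(−ΔΔCq). Those ratios describe top expressers, so expressing fractions and unselected pool activity get their own columns.

Support for this concern is slim, and experience varies among labs. I'll check whether transcript follows luminescence and clears the parental and no-reverse-transcriptase controls. If all four combinations mostly express, the scrapes may do.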